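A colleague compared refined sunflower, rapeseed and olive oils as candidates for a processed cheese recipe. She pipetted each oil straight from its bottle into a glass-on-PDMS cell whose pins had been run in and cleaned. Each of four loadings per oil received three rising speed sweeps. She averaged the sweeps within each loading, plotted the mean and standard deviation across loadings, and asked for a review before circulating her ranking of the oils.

The point to examine is whether repeated sliding changed what she was measuring. That is a concern when fat is dispersed as droplets, as it is in a finished spread. Rubbing can apparently break such an emulsion and coat the surfaces with fat, so pooled sweeps understate friction, more for some formulations than for others. The remedy in that case is to represent each product by the opening sweep of each fresh portion.

Her samples went into the cell as neat oils. Each was a single continuous phase from the start, with no droplet structure to lose, so the third sweep tested the same liquid as the first. She had also dealt with surface running-in beforehand.

Her averaging is sound, and she rightly counted four replicates per oil. She can circulate the figure as it stands, ranking the oils at matched speeds wherever the differences are clear against the scatter. The ranking describes the oils themselves, and any cheese made from them will need its own measurements.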